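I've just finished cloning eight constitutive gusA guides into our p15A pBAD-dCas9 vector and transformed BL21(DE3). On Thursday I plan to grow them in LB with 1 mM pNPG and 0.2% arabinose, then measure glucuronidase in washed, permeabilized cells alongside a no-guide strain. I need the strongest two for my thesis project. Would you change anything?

Yes, run Thursday's cultures without arabinose. Your planned dose suppresses GusA itself, including in the control, leaving little room to distinguish guides. Uninduced pBAD can already make enough dCas9 to cut activity roughly a hundredfold.

Keep the pNPG, and add a no-guide culture lacking it. The two controls should differ about 100-fold, with your best guides approaching the lower one. Rank by induced control activity divided by guide activity, normalized for OD600. If all eight disappoint, introduce arabinose gradually from very low concentrations, keeping only doses that spare the control.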